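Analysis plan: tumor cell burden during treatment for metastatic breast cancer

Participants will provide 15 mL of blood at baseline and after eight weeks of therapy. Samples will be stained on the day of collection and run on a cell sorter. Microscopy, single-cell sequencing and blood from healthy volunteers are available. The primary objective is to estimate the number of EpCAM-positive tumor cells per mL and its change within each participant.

CD45 will not be an exclusion criterion, because genuine tumor cells can carry it, possibly through leukocyte vesicles. The affected share may be substantial and varies between patients, so no fixed correction will be applied.

Live, nucleated, EpCAM-positive singlets will be classified using a pooled lineage channel (CD3, CD14, CD16, CD19, CD20 and CD56) and a separate CD45 channel. Lineage-negative cells will form group A if CD45-negative and group B if CD45-positive. Lineage-positive events will be sorted separately, since breast tumor cells can also carry CD3 or CD14. Those verified by imaging, with copy-number profiling wherever feasible, will form group C.

The endpoint is (A + B + C) / mL of blood analyzed, compared between visits. Each group will also be reported with its background from an equal volume of healthy blood.

Genomic support for groups B and C is thin. We will therefore also image group B for doublets and compare copy-number profiles from each group with matched leukocytes. Only A meets the conventional definition, and existing prognostic cutoffs will not be applied to the total. Clusters and EpCAM-negative cells will remain unmeasured.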